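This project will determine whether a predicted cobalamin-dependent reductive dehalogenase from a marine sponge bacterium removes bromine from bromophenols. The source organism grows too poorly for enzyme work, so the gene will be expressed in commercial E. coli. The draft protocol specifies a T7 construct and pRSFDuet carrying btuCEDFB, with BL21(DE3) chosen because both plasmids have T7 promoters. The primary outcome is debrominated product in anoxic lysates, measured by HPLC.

The helper's T7 promoter need not dictate the host. This high-copy plasmid can roughly double cobalt loading and activity in DH5α, despite the absence of T7 polymerase. BL21(DE3), meanwhile, may give so little active dehalogenase that a true substrate is missed.

The primary analysis will therefore use the gene under trc in DH5α, with the helper retained. Because support for this host comes from a single enzyme, controls will include the same plasmids in BL21(DE3) and an empty helper in DH5α. Conditions will be ranked by product formed per unit of cell mass.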